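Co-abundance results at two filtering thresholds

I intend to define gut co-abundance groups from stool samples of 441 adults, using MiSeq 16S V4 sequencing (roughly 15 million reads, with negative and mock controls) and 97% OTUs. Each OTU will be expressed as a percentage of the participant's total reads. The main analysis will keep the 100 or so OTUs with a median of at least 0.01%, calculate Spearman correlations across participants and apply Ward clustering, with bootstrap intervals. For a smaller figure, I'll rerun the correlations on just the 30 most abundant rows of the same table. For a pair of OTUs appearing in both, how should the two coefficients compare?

A Spearman coefficient depends only on how the participants rank for the two OTUs concerned. Here each percentage is calculated from the participant's total reads before filtering, and the smaller analysis simply selects rows from that table. Each retained OTU therefore keeps the same 441 values and the same ranks, including ties.

Percentages do share a fixed total, which can induce correlations that absolute abundances would not show. Could that make the two runs disagree? It could if the 30 OTUs were rescaled to sum to 100%, because each participant's denominator would then change by a different factor. No such rescaling is planned, so whatever compositional effect is present enters both coefficients equally.

Ward clustering may group the OTUs differently once about 70 are removed, since it works on the whole set, but that does not feed back into the pairwise correlations. For any pair appearing in both analyses, the two coefficients will be exactly identical.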